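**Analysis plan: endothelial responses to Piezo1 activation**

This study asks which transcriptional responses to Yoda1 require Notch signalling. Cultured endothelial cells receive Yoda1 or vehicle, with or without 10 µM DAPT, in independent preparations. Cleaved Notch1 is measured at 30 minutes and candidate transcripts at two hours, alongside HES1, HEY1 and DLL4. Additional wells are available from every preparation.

Sensitivity to DAPT will not be sufficient to assign a response to Notch. The drug can remove roughly 30% of Yoda1-evoked calcium entry, so outputs unrelated to Notch may also shrink. This figure rests on limited evidence and will not serve as a correction factor.

We will add 5 µM GI254023X, an ADAM10 inhibitor expected to spare calcium entry, and NOTCH1 knockdown, each with and without Yoda1. Blots and transcripts will be normalised to the shared vehicle control.

Every intervention will have parallel fura-2 recordings with matched dosing and timing. We will integrate the baseline-subtracted 340/380 ratio over a fixed interval including the plateau, subtract the corresponding unstimulated area, and report calcium loss as 1 − (treated area / control area).

A response will be classed as pathway-dependent when an intervention that preserves calcium also reduces it. Naming Notch1 will require the knockdown. If only DAPT reduces it, although the alternatives suppress cleavage, we will suspect an upstream effect. Uncorroborated modest losses will be reported as possibly reflecting reduced calcium entry.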